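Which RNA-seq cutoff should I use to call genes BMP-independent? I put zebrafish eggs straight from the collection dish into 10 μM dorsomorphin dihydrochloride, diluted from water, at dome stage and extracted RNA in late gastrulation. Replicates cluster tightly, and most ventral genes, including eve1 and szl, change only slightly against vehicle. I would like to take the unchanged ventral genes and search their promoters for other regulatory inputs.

No cutoff will give you that list until you know BMP was inhibited. Both eve1 and szl depend on BMP, so their small changes suggest a weak treatment. Your embryos apparently kept their chorions, which is reported to greatly blunt this salt at 10 μM. Your promoter search could thus be full of real BMP targets.

Repeat the exposure on dechorionated embryos. Treat both arms with 0.5 mg/mL pronase at around 3 hours, ending digestion when chorions start to fold. Wash three times with E3 and keep the embryos submerged in thinly agarose-coated dishes. At dome, add about 30 to each 5 mL of medium containing 5 μL of 10 mM stock or water. Incubate at 28°C away from light, and harvest at matched stages.

Before sequencing, confirm reduced szl by qPCR and elongation in siblings. Include intact drug and vehicle groups in that check, as support for the chorion effect is limited to one unquantified account. Even successful treatment dorsalizes only moderately, so regard unchanged genes as candidates for independence.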